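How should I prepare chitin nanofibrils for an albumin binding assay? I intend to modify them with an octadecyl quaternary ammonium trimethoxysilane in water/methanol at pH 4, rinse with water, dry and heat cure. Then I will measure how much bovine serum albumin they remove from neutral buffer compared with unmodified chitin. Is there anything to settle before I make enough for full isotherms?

First make two small batches, one at pH 4 and one at pH 8, and see which keeps its silane. Mix each silane solution for 2 h at room temperature, stir with chitin for 24 h, and follow your planned workup. Then wash with water and ethanol.

The reason comes from cellulose. On one type of cellulose nanofibril, the octadecyl ammonium silane leaves next to nothing behind at pH 4 if rinsing comes before curing. At pH 8 it stays, giving positive fibrils along with particles of about 10 µm. Whether chitin follows suit is an open question, but if it does, your isotherms would compare two essentially unmodified samples.

Look for infrared bands near 2850 and 1467 cm⁻¹ that exceed those of untreated chitin, and for a positive zeta potential in your assay buffer. Chitin can be positive by itself, so charge alone will not settle this.

If pH 4 passes both checks, keep your recipe. If it fails, scale up at pH 8 as soon as that batch passes.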